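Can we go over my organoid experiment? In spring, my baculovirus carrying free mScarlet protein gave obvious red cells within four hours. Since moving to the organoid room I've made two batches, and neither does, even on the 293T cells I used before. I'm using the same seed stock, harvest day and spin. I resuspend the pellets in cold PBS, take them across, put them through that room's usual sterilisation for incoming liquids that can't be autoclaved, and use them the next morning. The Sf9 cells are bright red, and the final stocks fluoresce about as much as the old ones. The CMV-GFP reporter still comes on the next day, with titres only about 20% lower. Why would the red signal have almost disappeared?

My best bet is the sterilisation step, assuming it is a 0.22 µm filter. Filtering concentrated baculovirus can severely reduce protein delivery while barely lowering titre. Red signal at four hours needs ready-made protein inside an intact membrane, whereas GFP only needs genome delivery, so you can lose one and keep the other. Your nearly unchanged titre argues against UV or heat damage.

There are three causes worth considering, likeliest first:

1. Filtration is making the particles leak. The mechanism is unproven, but shearing of the loose envelope could release untethered mScarlet, which would still fluoresce in the tube but barely enter cells. The fix is to avoid filtering the concentrate.
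2. The filter is removing large vesicles or aggregates that did most of the delivery, while single virions pass. This fits the unchanged fluorescence less well, but skipping filtration fixes it too.
3. Cargo is leaking overnight in PBS. This is unlikely, as stocks normally keep for up to two weeks at 4°C, but same-day use would avoid it.

To tell these apart, split one fresh batch and sterilise half. Put equal, non-saturating volumes on 293T cells outside the organoid room, both immediately and the next morning, and score red at four hours and GFP at 24 hours. Also re-pellet an aliquot of each half with your usual spin, and measure fluorescence in the supernatant and resuspended pellet.

If only the unfiltered half delivers, the filter is responsible. Fluorescence shifting into the supernatant indicates leakage, while a dimmer pellet without that gain suggests retention. If both halves work fresh and fail the next day, it is storage.

For the organoids, ask the room manager to accept a stock filtered before concentration. Clarify by low-speed spin and pass the dilute supernatant through 0.45 µm PVDF, which still allows good delivery. Then pellet in sterile tubes and resuspend gently in sterile PBS in the hood. Offer sterility and mycoplasma results, since that pore size is not sterilising grade. If final filtration is compulsory, measure the loss on 293T cells first, because larger pores or low pressure may not prevent it. Should too little survive, fusing mScarlet to the capsid protein VP39 may retain it, provided your experiment can tolerate tethered cargo, but this needs the same check.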